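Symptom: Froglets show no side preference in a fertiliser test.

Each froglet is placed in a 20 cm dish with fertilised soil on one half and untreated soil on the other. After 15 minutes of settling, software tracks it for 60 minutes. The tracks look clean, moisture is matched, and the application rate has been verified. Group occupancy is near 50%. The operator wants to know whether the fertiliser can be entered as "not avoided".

Likely cause: The recording may have ended before a preference could appear. Some animals stay motionless for the first hour, and others have yet to pick a resting place. A surface that is strongly avoided over a day can therefore score about 50%, even after a settling period.

Remedy: Repeat with about 24 hours of recording, using infrared during darkness. If storage or tracking is a problem, score one image every 15 minutes by hand. Thinning the images costs little, whereas shortening the run can change the answer.

Discard positions in a 2.5 cm strip along the boundary. For each froglet, calculate 100 × treated time / (treated time + clean time), and compare these values with 50% by a Wilcoxon signed-rank test.

Check: Confirm that the animals visited both halves, and plot hourly and cumulative occupancy. The shortest adequate run is unknown, so extend it if the estimate keeps moving.

Existing data: Enter "no avoidance detected in 60 minutes; test too short to decide". Do not quote the confidence interval as a ceiling on avoidance, because it covers only those minutes.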